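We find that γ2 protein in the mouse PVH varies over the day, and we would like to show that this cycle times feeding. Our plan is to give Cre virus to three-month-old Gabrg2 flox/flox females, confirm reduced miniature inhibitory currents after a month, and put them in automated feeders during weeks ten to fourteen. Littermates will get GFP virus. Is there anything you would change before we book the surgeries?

Yes, make adult gene replacement your main experiment. Deletion can pass your one-month check and then kill PVH neurons by weeks eight to twelve, so your feeders might record a lesion.

Add a Cre-activated constitutive γ2 allele to the floxed background, then inject adults. Confirm constant, near-normal protein across four times of day and preserved currents without day–night variation.

In every group, stain cleaved caspase-3 and count neurons independently of GFP at weeks four, eight, twelve and fourteen, since the timing is only loosely established. Attribute feeding changes specifically to signaling only where neurons survive.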